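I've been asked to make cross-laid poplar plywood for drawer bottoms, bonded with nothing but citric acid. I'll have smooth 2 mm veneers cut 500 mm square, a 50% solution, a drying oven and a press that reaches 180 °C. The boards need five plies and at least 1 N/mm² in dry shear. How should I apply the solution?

My instinct is to wet everything that will touch. That instinct comes from glues that supply their own film, though, and it's a poor guide when the substrate's polymers do the bonding. In parallel-laid poplar, two fully acid-coated faces delaminate badly, and no one knows why. Crossing the grain might change that, but I suspect I'd be making scrap.

So I'll start with one treated face against bare wood in each joint. At 134 g/m², that means 33.5 g of solution on the top of each of the lower four sheets, and none on the fifth. I'll mark them, dry for six hours at 60 °C, and rotate alternate sheets without turning any over. Pressing will be staged, peaking at 3 MPa. Since plywood needs its own trial, I'll press a few double-coated boards identically, and compare cut edges and dry shear before committing the stock.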